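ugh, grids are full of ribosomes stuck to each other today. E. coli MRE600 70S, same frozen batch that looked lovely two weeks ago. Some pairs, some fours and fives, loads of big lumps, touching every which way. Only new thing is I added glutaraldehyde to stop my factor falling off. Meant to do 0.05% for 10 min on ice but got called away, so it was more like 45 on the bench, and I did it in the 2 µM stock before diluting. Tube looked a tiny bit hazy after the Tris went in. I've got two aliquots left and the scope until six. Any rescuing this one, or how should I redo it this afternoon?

Redo it. That's almost certainly glutaraldehyde crosslinking ribosomes together, which won't reverse. A hard spin might salvage some singles, but they'll be overfixed.

1. Thaw one aliquot and form the complex in amine-free buffer, such as HEPES with your usual magnesium.
2. Dilute to grid concentration, around 100 nM for carbon-coated grids, keeping the factor at 1 to 2 µM if possible. Freeze two unfixed grids.
3. Fix the rest with fresh 0.05% glutaraldehyde for a timed 10 minutes on ice.
4. Quench with 50 mM Tris, pH 7.5, spin cold for 10 minutes at 16,000 g, check A260 and freeze promptly.

Screen the fixed grids first. If they still clump, collect on the unfixed ones and classify for occupancy, saving your last aliquot for GraFix another day.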